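A virologist imaging hepatitis B core protein would naturally assume that plenty of helper polymerase can do no harm. Yet a generous supply tends to keep core in the cytoplasm, possibly by drawing it into packaging complexes, and mutants that should gather in nuclei start to resemble wild type. The broad lesson is that abundance can erase a real difference in where a protein goes.

Now take a problem from cell division.

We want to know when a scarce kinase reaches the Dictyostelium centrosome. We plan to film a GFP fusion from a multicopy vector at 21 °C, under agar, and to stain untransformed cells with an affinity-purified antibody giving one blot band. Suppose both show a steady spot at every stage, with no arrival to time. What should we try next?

Once again we have flooded a cell and then asked about location, so distinctions may vanish. For the virologist the excess was a partner, and the lost contrast was between variants. For us the excess is the kinase itself, and the contrast at risk is between interphase and mitosis. We could wrongly declare it a permanent resident.

You will object that the antibody agrees. But it might also bind a lifelong centrosomal component, hidden in the same band. That explanation is unproven, but it means each method has its own route to the same false answer, so neither confirms the other.

The virologist can cut the plasmid dose. We need the natural level, so we put mNeonGreen at the end of the endogenous gene, with no extra promoter. Check that the line grows and divides normally, then film it with red tubulin every 15 seconds, timing arrival from the breakdown of interphase microtubules. And if you can barely see it, add a second mNeonGreen, keeping the native promoter.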